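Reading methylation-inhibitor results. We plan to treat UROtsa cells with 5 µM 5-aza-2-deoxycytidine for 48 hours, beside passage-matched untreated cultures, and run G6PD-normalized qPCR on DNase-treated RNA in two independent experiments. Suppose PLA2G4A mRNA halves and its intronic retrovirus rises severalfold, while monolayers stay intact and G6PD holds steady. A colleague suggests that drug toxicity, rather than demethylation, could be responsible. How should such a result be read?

Consider what a UROtsa cell goes through in those 48 hours. It takes up the drug, which is decaying in the medium over hours, and incorporates it during S phase. DNMT1 becomes trapped on that DNA and depleted, so methylation is lost over the next one or two replications. The same adducts cause replication stress, and at 5 µM some slowing of growth is likely. At harvest, though, the cell is probably still attached and transcribing.

For dying cells to explain your result, they would have to supply much of the RNA or markedly distort the normalisation. You would expect detachment, poor RNA and a later G6PD cycle threshold at equal input. Intact monolayers and steady G6PD argue against that, and general RNA decay or a shifting reference would not readily send the two targets in opposite directions. A severalfold rise in a normally methylated retroviral element is also just what this drug's intended action predicts.

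Sublethal stress is harder to exclude, because it needn't disturb the monolayer. It is a less likely explanation for the retroviral rise, but growth arrest or other drug-induced changes could contribute to a twofold fall in one host mRNA. That limits what you can say about the link between the two changes, without making them artefacts of cell death.

I would read the result as a real, reciprocal expression response in viable cells, with demethylation the likeliest cause of the retroviral induction and gross toxicity unlikely. You can write that the inhibitor increased retroviral RNA severalfold and halved PLA2G4A mRNA without overt cytotoxicity. This is consistent with the provirus interfering with its host gene, but does not demonstrate it. To claim demethylation at this locus, bisulfite-sequence the LTR; to claim interference, test whether silencing the provirus prevents the PLA2G4A fall.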